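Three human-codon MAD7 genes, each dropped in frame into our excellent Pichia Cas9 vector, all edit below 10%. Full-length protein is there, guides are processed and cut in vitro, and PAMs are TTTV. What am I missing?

My best bet is the nuclear localisation signal. All three genes inherit the vector's NLS, often SV40, which can be ample for Cas9 but poor for MAD7 in Pichia. Neither a western nor in vitro cutting tests this. Check which NLS survived the swap, and if it's SV40, replace it with one C-terminal copy of the NLS from Pichia's own Set7 protein. This can improve editing tenfold, while nucleoplasmin is unlikely to help. The gain depends on the coding sequence and may vary by locus, so try all three genes.

Next comes temperature, since MAD7 tends to be less active at 28 to 30 °C than in a 37 °C assay. Try a day or two of selective outgrowth at 33 to 34 °C before replating, accepting some loss of growth.

Third is guide supply in the cell. If processing was only shown in vitro, check that no Cas9 scaffold remains, and try a 21 nucleotide spacer between two full MAD7 repeats.

To separate these, compare the old and new NLS constructs with two ADE2 guides, splitting each transformation between 30 and 34 °C with equal outgrowth. Count red colonies, and restreak a few white ones on selection, since late red sectors indicate slow editing.

If neither these changes nor the new guide cassette helps, request a MAD7 construct already validated in Pichia, or try temperature-tolerant LbCas12a with its own repeat at the same sites. I wouldn't buy a fourth codon variant, especially as Pichia-optimised MAD7 can give fewer transformants and no editing.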